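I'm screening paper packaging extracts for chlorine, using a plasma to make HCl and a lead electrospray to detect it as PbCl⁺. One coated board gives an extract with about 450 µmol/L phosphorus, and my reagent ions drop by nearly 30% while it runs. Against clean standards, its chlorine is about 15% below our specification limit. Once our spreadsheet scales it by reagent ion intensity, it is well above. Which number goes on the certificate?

The scaled number could fail an acceptable board. With phosphorus, lead's reagent ions fall about three times as much as the chlorine response, probably because the PbH₂PO₄⁺ they become still ionizes HCl. That fits the preference for chloride seen in lead's aqueous formation constants.

Certify neither number yet. Spike the extract with a known amount of chlorine, and divide the signal increase by that from the same spike in clean solvent. Divide your unscaled, blank-corrected result by this ratio. Expect roughly 0.9, but trust your measurement, since that expectation rests on model compounds.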